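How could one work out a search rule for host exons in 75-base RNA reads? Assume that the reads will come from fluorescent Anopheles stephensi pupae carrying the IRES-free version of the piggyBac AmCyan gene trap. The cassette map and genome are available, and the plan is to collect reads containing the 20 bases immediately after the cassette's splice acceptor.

Transcription runs from a host gene into the trap, and splicing joins the upstream exon to a cassette acceptor. A junction read therefore consists of host bases followed by whatever lies after the acceptor used.

It follows that a search tag must lie downstream of that acceptor. In the IRES-containing trap, splicing can use a cryptic site near the reporter and discard a tag chosen from the map. These pupae carry the IRES-free version, which lacks that site and splices as designed. The planned tag therefore directly follows the host exon.

For read length L, tag length T and a minimum of H host bases, a useful read requires L ≥ T + H. The number of starting positions that satisfy this is L − T − H + 1. With L = 75, T = 20 and H = 15, there are 41 positions, supplying between 15 and 55 host bases.

Since reads may represent either strand, search for the planned tag in both orientations. Cut each match at the designed junction, and map upstream portions of at least 15 bases to identify the exons.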